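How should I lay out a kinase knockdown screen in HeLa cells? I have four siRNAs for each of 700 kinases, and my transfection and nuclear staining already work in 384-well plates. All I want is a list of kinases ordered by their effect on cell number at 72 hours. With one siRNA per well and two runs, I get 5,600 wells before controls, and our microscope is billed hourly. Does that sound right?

Pool each kinase's four siRNAs equally in one well, at 20 nM total, and run two independent replicates. That takes 1,400 wells. Averaging separate wells costs four times as much and may rank genes no more reproducibly. Normalize within plates, average the duplicates and rank. Spend the savings on new sequences against your top kinases, because off-target effects return whenever you repeat the same reagents. Results differ between labs, so try a subset both ways, and keep pools unless singles agree clearly better with another vendor's siRNAs.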